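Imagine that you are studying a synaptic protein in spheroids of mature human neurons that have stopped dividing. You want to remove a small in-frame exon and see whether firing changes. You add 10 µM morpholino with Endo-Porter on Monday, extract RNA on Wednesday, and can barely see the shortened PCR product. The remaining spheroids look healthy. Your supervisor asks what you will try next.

Most of you would reach for a higher concentration, because dividing cultures have taught you that the effect peaks within days. But morpholinos resist breakdown, these neurons cannot dilute them by dividing, and entry into tissue may be slow. Wednesday could be the very beginning of your curve.

In mature retinal organoids, think of a month for one gentle dose to reach about one transcript in three, with weekly dosing passing one in two. Toxicity, meanwhile, can start around 25 µM. The evidence is slim and the explanation untested, so you must check whether your spheroids behave similarly.

Here is how. Hold at 10 µM if lactate dehydrogenase release stays near baseline. Treat one set once and another every week, each beside same-age spheroids given control oligo, and note when you change the medium. Sample weekly for four weeks or longer. Divide skipped product by the sum of skipped and full-length products, then multiply by 100. Record firing late, and consider a higher concentration only after time and repetition have fallen short.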